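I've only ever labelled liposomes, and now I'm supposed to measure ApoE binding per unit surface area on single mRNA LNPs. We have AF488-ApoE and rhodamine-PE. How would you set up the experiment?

I'd tether the LNPs sparsely and image both colours by TIRF, using rhodamine for size and AF488 for bound ApoE. The main change from liposomes is that LNPs are filled with lipid, and anionic rhodamine-PE is probably drawn inside by the cationic ionizable lipid during acidic mixing. Expect its brightness to follow volume, so area goes as brightness to the two-thirds power. A plain AF488/rhodamine ratio would make large particles look sparsely coated.

1. Add about 0.2 mol% rhodamine-PE and 0.05 to 0.1 mol% biotin-PEG-DSPE to the ethanol lipid mix before formulating. Dialyse, then check size and encapsulation.

2. Capture the particles through NeutrAvidin on PEG/biotin-PEG glass, a few microns apart. Passivate carefully and use low-binding tubes, because ApoE is sticky.

3. Calibrate brightness against NTA or cryo-EM, allowing for the decaying TIRF field, which dims large particles. Start with diameter equal to the median diameter times the cube root of brightness over median brightness. Check that this reproduces the distribution width, and fit the exponent if it doesn't, since it may vary with formulation. For a direct area signal, you could use a far-red labelled PEG-DSPE.

4. Image rhodamine before adding ApoE, which can remodel the particles. Try roughly 10 nM to 1 µM ApoE, following one sample over time to find the plateau. If background is high, rinse and image after a fixed short delay.

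5. Convert integrated, flat-field-corrected AF488 intensity into molecules using single-fluorophore bleaching steps and the degree of labelling. Divide by πd² and plot density against diameter for three independent batches.

6. Include ApoE on a surface without LNPs for background, LNPs alone for bleed-through, and competition with unlabelled ApoE.

AF488 can transfer energy to rhodamine, making binding look low. Bleach the rhodamine in one field and see whether AF488 brightens. If it does, use less rhodamine or read ApoE after bleaching.

Keep particle age, temperature and time since dilution constant, because PEG-lipid shedding strongly affects ApoE binding. If you see little binding, suspect PEG shielding first and incubate longer at 37 °C.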